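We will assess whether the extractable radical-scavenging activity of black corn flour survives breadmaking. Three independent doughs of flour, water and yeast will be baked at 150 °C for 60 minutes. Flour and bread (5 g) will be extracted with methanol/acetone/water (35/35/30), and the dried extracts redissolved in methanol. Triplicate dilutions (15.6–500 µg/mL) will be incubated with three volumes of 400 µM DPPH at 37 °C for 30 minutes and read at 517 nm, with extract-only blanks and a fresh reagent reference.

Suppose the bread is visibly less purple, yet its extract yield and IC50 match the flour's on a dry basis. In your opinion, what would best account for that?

Most likely, baking destroyed some anthocyanin pigment while total extractable scavenging activity was maintained by other compounds. Anthocyanins break down into colourless phenolics, such as protocatechuic acid, that still reduce DPPH. More stable phenolics also persist, and released bound phenolics and Maillard products may make up the remainder, although these data cannot apportion the contributions.

DPPH is only one artificial radical, which would matter for a claim about effects in the body. Here the question is extractable scavenging, both materials face the same chemistry, and the blanks correct for pigment absorbance at 517 nm. With both yield and IC50 matching, activity per gram of dry material survived breadmaking.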